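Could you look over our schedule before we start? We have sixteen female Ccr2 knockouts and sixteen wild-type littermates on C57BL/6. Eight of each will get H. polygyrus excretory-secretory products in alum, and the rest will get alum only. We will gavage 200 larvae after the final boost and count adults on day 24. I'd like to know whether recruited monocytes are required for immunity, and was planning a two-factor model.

Your eight alum-only knockouts may never reach day 24. At this dose they can suffer fatal intestinal bleeding during larval emergence on days 7–9, while vaccinated knockouts come through and clear the infection. Your model's interaction term would then be impossible to estimate. I would revise the schedule as follows.

1. Challenge three spare unvaccinated knockouts ahead of time, since the evidence is slim and facilities may differ.
2. Settle humane endpoints now. Throughout days 6–10, weigh the mice and inspect them for pallor, hunching and blood in the stool. Open the intestine of any that die or are culled.
3. Should pilot mice deteriorate, move the alum-only knockouts to day 5 and add matched mice from the other arms. Count larvae and confirm reduced intestinal monocytes. This timepoint cannot show clearance.
4. On day 24, estimate the burden difference between vaccinated genotypes with a confidence interval, checking the wall for retained worms.
5. Give protection as 1 − (vaccinated mean / wild-type alum mean), labelled accordingly, beside survival for every arm.

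Fit the interaction only if all four arms finish nearly complete.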